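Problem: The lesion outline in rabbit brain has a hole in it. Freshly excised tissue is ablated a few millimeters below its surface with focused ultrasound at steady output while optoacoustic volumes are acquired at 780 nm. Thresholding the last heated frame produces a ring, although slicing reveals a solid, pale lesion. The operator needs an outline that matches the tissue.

Likely cause: Coagulation raises scattering, which probably deprives the center of light. Its signal peaks and then sinks during heating, allowing the warm rim to overtake it. Adjusting the brightness threshold cannot reliably separate the two.

Remedy: Classify tissue by its time course.

1. Express each voxel as fractional change from its baseline median, dropping those that decline from the outset.
2. Average within nested ellipsoidal shells shaped like the focus, initially 0.25–0.5 mm thick.
3. Fit A(1 − exp(−t/τ)) to each shell. Exclude everything after switch-off, because cooling also produces a fall.
4. Mark shells whose rise clears the noise and is then interrupted, using R² < 0.95 as a starting criterion.
5. Put the edge within the outermost marked shell, and report its inner and outer radii as a range.

Verification: Experience differs between laboratories, so this behavior may not hold in your preparation. Calibrate the cutoff against rabbit histology and confirm that unexposed regions remain flat. The outline is coarse and may fall about one shell short.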